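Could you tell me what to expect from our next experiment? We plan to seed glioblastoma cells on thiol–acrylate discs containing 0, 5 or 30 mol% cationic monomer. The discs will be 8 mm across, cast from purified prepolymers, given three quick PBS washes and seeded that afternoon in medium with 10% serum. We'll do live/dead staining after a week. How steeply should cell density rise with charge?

Before predicting a slope, look at how little happens between curing and seeding. Pure ingredients don't guarantee a clean product, and a quick wash does little for the interior of a solid. When all the samples carry something harmful, a comparison among them partly measures which is best at compensating for it.

In your gels, the burden is probably unbound polymer or residual solvent, though nobody has identified it. Strong positive charge happens to mask the suppression, leaving neutral and weakly charged discs to suffer most. So you may well see a steep rise, perhaps tenfold or more, and be tempted to call charge necessary. Yet once the finished gels are purified, the neutral ones can carry about as many cells as the highly charged ones. The evidence is limited to one cell line and polymer system. Your dead stain won't warn you, because cells that fail to attach wash away.

Run each formulation both rinsed and dialyzed, staggering the casting so that you seed everything together. Dialyze the cured discs for several days in a large excess of water, replaced daily, then disinfect for an hour in 70% ethanol. Give some undialyzed discs the ethanol too, since it may extract residues itself. Wash all discs three times in sterile PBS and equilibrate in medium for an hour at 37°C. Then compare the cationic-to-neutral density ratios, expecting a much smaller one after dialysis.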